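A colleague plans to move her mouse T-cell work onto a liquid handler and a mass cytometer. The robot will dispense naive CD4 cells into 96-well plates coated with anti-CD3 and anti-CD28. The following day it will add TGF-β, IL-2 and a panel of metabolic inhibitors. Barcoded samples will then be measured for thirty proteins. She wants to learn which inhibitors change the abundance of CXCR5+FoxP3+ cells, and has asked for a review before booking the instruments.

Rewrite the dispensing program so that TGF-β arrives with the cells and IL-2 is never added. A one-day wait for TGF-β produces FoxP3 with barely any CXCR5, and supplemental IL-2 also suppresses CXCR5. Her vehicle wells would hold too few target cells to reveal an inhibitor's effect. IL-6 plus IL-21 is no remedy, since it strips out almost all FoxP3 by day 3.5.

These effects are known for naive mouse cells on coated plates. She is keeping that biology, so she should expect them here, while confirming that her new staining panel resolves both markers.

The run should go as follows.

1. Use flat-bottom wells coated with 2 µg/mL anti-CD3 and 2 µg/mL anti-CD28.
2. Dispense 4×10⁴ cells in a final 200 µL containing 5 ng/mL TGF-β, anti-IFN-γ and anti-IL-4. The blockers can start at the usual 10 µg/mL each, subject to titration.
3. Leave out anti-IL-2, which reduces overall FoxP3 and has no demonstrated advantage for double-positives.
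4. Obtain enough cells for mass cytometry by pooling identical wells at harvest. Heavier seeding has not been validated.
5. Stain for CXCR5 and intracellular FoxP3 at day 3.5, with a TGF-β-free sample in each barcode set for gating. Vehicle wells should be near 40% double-positive. Earlier harvests catch an unfinished population.
6. Maintain TGF-β through any replating, or much of the CXCR5 will be lost.

Before screening, she should pilot replicate wells of the basic recipe, the recipe minus TGF-β, and three individual additions: IL-2 at 40 ng/mL, anti-IL-2 at 10 µg/mL, and her normal IL-6 plus IL-21. This ranks yields without explaining them or demonstrating suppression. If no arm surpasses the minus-TGF-β control, she should check the cytokine's activity and dispensing time.

Unless an addition reproducibly raises the yield, she should screen in TGF-β and the two blockers alone.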